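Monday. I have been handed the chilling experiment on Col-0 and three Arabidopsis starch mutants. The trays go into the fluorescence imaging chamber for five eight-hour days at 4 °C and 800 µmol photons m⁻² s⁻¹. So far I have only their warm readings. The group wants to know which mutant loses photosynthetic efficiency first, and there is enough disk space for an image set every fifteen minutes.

Fifteen minutes would time the decline nicely, but each set needs saturating pulses. Although they add hardly any light, repeating measurements more often than hourly can substantially inhibit chilled plants. I could end up timing damage I caused myself.

I'll program 60 minutes, then, and hold the dark relaxation step to two minutes, because longer darkness may be stressful too. That hourly limit rests on little evidence, so I'll shield a matched tray from daytime pulses and compare predawn Fv/Fm. If my imaged plants do worse, I'll space the readings further apart.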